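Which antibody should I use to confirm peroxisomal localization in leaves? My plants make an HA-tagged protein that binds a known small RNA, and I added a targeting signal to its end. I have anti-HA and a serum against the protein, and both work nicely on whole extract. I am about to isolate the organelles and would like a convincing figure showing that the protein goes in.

An HA fusion can deliver RNA efficiently yet barely register in purified peroxisomes with either antibody, despite being abundant in extract. Base your figure on the RNA. Purify replicate samples from lines with and without the signal, confirming that both contain the RNA in total extract and yield similar peroxisomal marker. RNA found only in the targeted line's peroxisomes supports import, even without a protein band. Blot the fusion separately, loading more than for the marker, and report both amounts. Few fusions have been examined, so check yours this way.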